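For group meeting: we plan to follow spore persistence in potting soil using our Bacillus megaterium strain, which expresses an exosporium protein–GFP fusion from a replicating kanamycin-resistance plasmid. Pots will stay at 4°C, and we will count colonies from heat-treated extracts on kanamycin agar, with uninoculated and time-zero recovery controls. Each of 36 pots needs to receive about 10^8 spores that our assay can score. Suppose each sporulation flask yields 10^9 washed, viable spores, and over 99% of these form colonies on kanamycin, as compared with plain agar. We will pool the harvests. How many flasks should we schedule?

We need 36 times 10^8, or 3.6 × 10^9 scorable spores, which comes to 3.6 flasks at the stated yield. Before rounding up, we should ask whether a spore counted at harvest is equivalent to one our soil assay can detect.

The obvious way for those counts to diverge is plasmid loss. The fusion is made in the mother cell and deposited on the outside of the spore, so a spore could glow without having inherited the resistance plasmid. Had we estimated the marked fraction by fluorescence, that could have left us badly short. Our figure, however, comes from colonies on kanamycin against plain agar, which directly tests inheritance, germination and outgrowth under selection. At over 99%, the correction is less than one part in a hundred.

Could the plasmid disappear later, in soil without antibiotic? Segregational loss requires division, and at 4°C we expect these spores to remain largely dormant, with very little growth among any that germinate. Those that do germinate will become heat-sensitive and drop out of the count, which is part of the persistence we want to measure. Weathering of the GFP would not affect colony counts at all.

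Then there is the treatment that soil samples receive before plating. Extraction will leave some spores on particles, and heating may shift the count, although an ordinary spore-selection step should spare mature spores and can help them germinate. Our time-zero controls measure those effects together, and uninoculated soil will reveal resistant native spore-formers. The target is what each pot receives, so incomplete extraction gives us no reason to raise the dose. Even recovering a tenth would leave us diluting heavily to count colonies.

We will schedule four flasks. Pooling evens out their differences and gives at least 3.96 × 10^9 scorable spores, about ten percent above our requirement and enough for titring and dispensing losses. Given the stated yield, we can be confident that this covers all 36 pots.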